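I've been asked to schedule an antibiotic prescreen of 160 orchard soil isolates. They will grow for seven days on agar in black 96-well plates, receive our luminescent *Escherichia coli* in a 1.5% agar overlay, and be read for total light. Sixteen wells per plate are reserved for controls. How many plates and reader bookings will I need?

Before counting, I should consider that the target cells are embedded. An agent that penetrates its surroundings badly can leave targets untouched, much as jelly clinging to a fish retina probably keeps stain from the cells below. To spoil a screen, this must leave enough reporter glowing to change the calls. It does with *Staphylococcus aureus*, where a surviving rim, apparently beyond the antibiotic's reach, hides producers and makes broth the better vehicle.

Our reporter is *E. coli*, however. The evidence is limited, but with that organism agar and broth classify strains about equally well, so I'll keep the overlay.

Eighty isolates per plate makes two plates, or six in triplicate, plus two reporter-free replicas for recovering hits. I'll overlay on day seven, book the reader for days eight and nine, and score against background as usual.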